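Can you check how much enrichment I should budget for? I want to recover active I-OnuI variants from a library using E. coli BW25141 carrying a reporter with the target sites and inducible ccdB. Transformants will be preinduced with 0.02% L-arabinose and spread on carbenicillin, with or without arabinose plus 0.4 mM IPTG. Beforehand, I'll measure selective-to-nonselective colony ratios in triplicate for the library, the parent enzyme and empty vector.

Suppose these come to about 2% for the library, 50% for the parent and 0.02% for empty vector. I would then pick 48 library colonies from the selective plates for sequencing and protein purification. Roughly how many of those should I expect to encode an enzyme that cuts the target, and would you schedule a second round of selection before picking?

The first thing to size up is survival without cutting. Empty vector puts ordinary escape, such as a broken ccdB gene, at 0.02%. Against 2% library survival, that accounts for about one survivor in a hundred, or roughly half a colony among your 48.

Empty vector doesn't cover a variant that binds without cutting, so could those be rescued? Protection in this system comes from cleavage and loss of the reporter plasmid. A protein that merely binds would have to silence ccdB on essentially every copy, or stop the plasmid replicating. That would call for sites placed in the toxin's expression region or the origin, and nothing you describe suggests such a layout. With an ordinary cleavage reporter, the plasmid stays and the cell dies, so I wouldn't discount the yield for binders.

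If active variants survive about as well as the parent, 2% divided by 50% means that roughly 4% of the starting library is active. One round takes that to about 99%, or roughly 25-fold enrichment. If the variants are weaker, the starting active fraction is higher, but the share of survivors due to background stays the same.

Expect about 47 or 48 of your picks to encode an enzyme that cuts the target, though their activities will vary. I would pick after the first round and go straight to sequencing and purification, without scheduling a second.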